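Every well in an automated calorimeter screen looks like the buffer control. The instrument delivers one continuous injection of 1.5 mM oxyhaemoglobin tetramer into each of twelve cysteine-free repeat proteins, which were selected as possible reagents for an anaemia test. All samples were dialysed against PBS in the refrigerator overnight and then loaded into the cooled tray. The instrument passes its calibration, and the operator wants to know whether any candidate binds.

Suspect the shared haemoglobin stock first. At millimolar concentration, oxyhaemoglobin can lose its ability to bind during one cold night without reductant. The likely cause is side-chain damage from autoxidation products. This happens before loading, so automation and continuous injection offer no protection, and neither calibration nor a normal haem spectrum excludes it.

To correct the problem, mark all twelve results as inconclusive and prepare new proteins, since the damage may be permanent. Add 70 μL of neat β-mercaptoethanol to each litre of PBS just before use, giving 1 mM, and dialyse both partners in it overnight at 4 °C. Use that dialysate for dilutions and for an identical haemoglobin injection to subtract as the blank.

You can instead put 20–40 μM freshly gel-filtered haemoglobin in the cell and inject 600–800 μM buffer-matched candidate, subtracting a candidate-into-buffer run. Keep the queue short.

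Experience of this failure is limited to one receptor system. Verify it by running a known binder against the original and protected stocks before rejecting any candidate.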